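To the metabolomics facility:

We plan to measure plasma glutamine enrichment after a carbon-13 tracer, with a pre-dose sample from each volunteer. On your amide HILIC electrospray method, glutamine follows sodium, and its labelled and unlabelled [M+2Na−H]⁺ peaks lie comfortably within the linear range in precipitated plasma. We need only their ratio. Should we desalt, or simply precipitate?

Natural carbon-13 is the usual concern, but your pre-dose samples let us correct for it.

You are reading an ion amid material that both helps to form it and hampers its detection, so its size can be a poor guide to amount. Indeed, removing most plasma sodium can enlarge this adduct for late, polar amino acids, probably by easing suppression. That would matter if you compared absolute areas between preparations.

Your two forms of glutamine, however, elute together and ionise alike. Whatever sodium does to one, it does to the other, and the factor cancels. Since both are already measurable, simply precipitate 100 µL of plasma with 300 µL of cold acetonitrile, and we will report the baseline-corrected ratios.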